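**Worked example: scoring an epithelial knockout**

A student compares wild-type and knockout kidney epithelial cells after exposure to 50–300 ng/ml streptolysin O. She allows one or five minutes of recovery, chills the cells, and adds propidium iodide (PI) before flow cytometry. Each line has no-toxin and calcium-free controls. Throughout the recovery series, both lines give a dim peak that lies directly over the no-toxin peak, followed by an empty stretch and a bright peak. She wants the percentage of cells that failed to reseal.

A cell's PI signal reflects how much dye crossed its membrane during staining. A sealed cell resembles an unwounded one, an open cell becomes bright, and a partly sealed cell can fall anywhere between.

This matters when a partial defect pushes the dim peak to the right or produces intermediate cells. A valley gate then includes leaky cells among the repaired, and the boundary belongs at the upper edge of the no-toxin population. Because a single mild dose read at five minutes can conceal such a defect, one looks for it across several doses after one to two minutes.

The student's series includes those demanding conditions, yet her dim peaks coincide with the control and nothing lies between the populations. Repair here is all-or-none, so the ordinary valley gate is right. She proceeds as follows.

1. She excludes debris and doublets in the same way for every sample.
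2. She places one gate in the empty stretch and confirms that the bright calcium-free peak lies above it.
3. She holds that gate constant and records the percentage above it with toxin, P, and without toxin, P₀, for each line.
4. She calculates the percentage that failed to reseal as 100 × (P − P₀)/(100 − P₀).
5. She plots this against dose for each recovery time, comparing genotypes where most wild-type cells still recover but some fail. A gap that closes by five minutes suggests delayed repair.
6. She verifies that both lines are similarly permeabilized without calcium, including at a nonsaturating dose, since heavier wounding could be mistaken for weaker repair.

Evidence on how often partial resealing affects this assay is thin, and laboratories report mixed results. Readers should therefore inspect overlays for their own cells and check the outcome by imaging attached cultures. The student includes her overlays in the figure and reports the valley-gated values.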